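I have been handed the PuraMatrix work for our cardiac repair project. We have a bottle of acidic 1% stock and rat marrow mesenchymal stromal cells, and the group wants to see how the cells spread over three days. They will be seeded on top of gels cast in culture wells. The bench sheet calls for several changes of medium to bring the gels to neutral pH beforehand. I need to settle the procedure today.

My first question is whether removing the acid early could cost me anything. It does when cells are mixed into PuraMatrix to coat a beating heart. There, adding NaOH beforehand makes aggregates and increases cell death, and sonicating them gives a material that will not stay on, probably because it needed to assemble on the tissue.

My cells, however, go on top of a finished gel that stays in its well. I never have to stir cells into assembled peptide or transfer it anywhere, so early assembly is exactly what I want. For three days of culture I also want the acid gone.

I will follow the sheet. I will sonicate the stock to thin it, dispense it without bubbles, and run medium gently down the wall of each well. During about an hour in the incubator the gels will set, and I will then change the medium twice more, allowing time to equilibrate and keeping the tip clear of the surface. When the phenol red stops turning yellow, I will seed.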